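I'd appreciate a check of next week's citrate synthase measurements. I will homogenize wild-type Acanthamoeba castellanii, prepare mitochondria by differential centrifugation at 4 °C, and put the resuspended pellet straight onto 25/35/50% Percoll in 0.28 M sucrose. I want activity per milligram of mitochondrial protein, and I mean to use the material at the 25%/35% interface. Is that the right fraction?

Collect at 25%/35%, just as you propose, because that is where untreated, bead-free Acanthamoeba mitochondria band. The main band drops to 35%/50% when bead-purified mitochondria have had a brief proteinase K digestion. Yours go directly from cold centrifugation to the gradient, so there is no reason to aim lower.

Spin for 60 minutes at about 42,000 g and 4 °C in a swinging-bucket rotor. Spot the band, remove about 2 mL at the upper of those two interfaces, and carry on with your assay.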